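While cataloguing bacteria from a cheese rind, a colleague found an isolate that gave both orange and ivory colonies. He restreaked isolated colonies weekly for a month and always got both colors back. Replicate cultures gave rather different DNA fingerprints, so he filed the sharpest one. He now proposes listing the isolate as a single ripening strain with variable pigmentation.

Repeated streaking is the natural first choice, but it purifies only when cells come apart. Two adhering organisms can seed colony after colony together. The returning colors therefore do not demonstrate pigment switching, and the conflicting fingerprints favor a mixture.

He should suspend one colony in buffer containing sodium deoxycholate, then vortex it for five minutes at the fastest setting. This approach has only slender support, from root-nodule isolates, and rind bacteria may be sensitive to the detergent. He therefore needs a dilute concentration series and a control without it, to find conditions both types tolerate. A plate of one color could just mean that the other died.

After dilution plating and at least a week of growth, he should subculture several colonies of each color and fingerprint three independent cultures of each line. Sequencing 16S and housekeeping genes will help identify them. Lines that hold their color and differ genetically deserve separate listings, even within one species. Variable pigmentation becomes credible if genetically matching lines still produce both colors after thorough dispersal.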